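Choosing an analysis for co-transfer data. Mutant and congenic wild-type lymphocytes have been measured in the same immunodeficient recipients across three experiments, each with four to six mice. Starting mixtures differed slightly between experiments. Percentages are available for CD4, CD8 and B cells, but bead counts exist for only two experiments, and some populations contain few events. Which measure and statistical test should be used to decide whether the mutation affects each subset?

Use the log of the mutant to wild-type ratio in each mouse, corrected for input. For each subset, divide the recovered ratio by that subset's ratio in the injected mixture and take log2. Zero means equal fitness, and minus one means a twofold disadvantage for the mutant donor's cells. This preserves the pairing within each recipient, corrects for the different mixtures, and needs no bead counts, so all three experiments contribute.

Zero may be the wrong baseline for the mutation, though. In CD45.2 Rag1 knockout hosts, wild-type CD45.1 CD8s can finish severalfold ahead of wild-type CD45.2 CD8s while CD4s and B cells stay even. The proper reference is a matched wild-type versus wild-type group in each experiment.

For each subset, fit a linear model with group as a predictor and experiment as a blocking factor, and test mutant mixes against control mixes. Without controls, test the average against zero, but report any skew, especially a CD45.2 CD8 deficit, as confounded with congenic background. Apply a Holm correction across the three subsets, and report the fold difference with its 95% confidence interval. Avoid testing mutant against wild-type percentages as independent groups, since one determines the other when they sum to 100.

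If each experiment used one donor or pool per genotype, that test describes those particular preparations. The stricter test of the mutation is a one-sample t test on the three experiments' mean differences from control. It has little power, so plot every mouse, colored by experiment, to show whether the effect repeats. A mixed model with experiment as a random effect is an alternative, but becomes more useful with more experiments.

For sparse populations, return to the raw event counts. Set a minimum for both genotypes combined, perhaps 50 to 100 events, and check that the conclusion holds with and without those samples. Never exclude a mouse just because mutant events are rare, as that may be the phenotype. Adding 0.5 to both counts handles occasional zeros. If low counts are common, use beta-binomial regression with the input log odds as an offset, which gives imprecise samples less weight.

Present the bead counts from two experiments as supporting evidence of how much each population expanded. To claim that one subset is more affected than another, take the difference in their log ratios within mice and compare it between groups.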